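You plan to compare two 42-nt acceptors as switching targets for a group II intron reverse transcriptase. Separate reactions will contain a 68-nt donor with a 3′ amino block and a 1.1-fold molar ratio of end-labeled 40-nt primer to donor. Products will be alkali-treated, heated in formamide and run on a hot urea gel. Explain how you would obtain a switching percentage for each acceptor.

Model answer: Folding or bound RNA might be expected to distort migration, but the alkali and denaturing conditions deal with that.

The harder problem is that even an accurate length is not an identity. When a mixture holds related species, those matching the desired one are counted with it. Antibody fragments purified from bovine plasma illustrate this: a light-chain contaminant of similar size leaves the sizing column within the product peak, making purity look better than it is.

The desired cDNA here is 110 nt. However, the enzyme can switch to another donor, internally or at its blocked end, and free primer can apparently initiate on a donor's end to give about 108 nt. Neither product contains acceptor, so even a poor acceptor could look effective.

I would include no-acceptor and primer-plus-acceptor controls, and measure U, the completed, unswitched signal including non-templated additions. I would then measure each longer region's intensity, I, and sequence about 100 independent molecules without selecting for acceptor. Let c be the fraction beginning with a properly primed, complete donor copy, and a the fraction of all reads where such a copy continues into acceptor. Although the weighting is unvalidated and sensitive to amplification bias, my estimate would be 100 × Σ(I × a) / [U + Σ(I × c)].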